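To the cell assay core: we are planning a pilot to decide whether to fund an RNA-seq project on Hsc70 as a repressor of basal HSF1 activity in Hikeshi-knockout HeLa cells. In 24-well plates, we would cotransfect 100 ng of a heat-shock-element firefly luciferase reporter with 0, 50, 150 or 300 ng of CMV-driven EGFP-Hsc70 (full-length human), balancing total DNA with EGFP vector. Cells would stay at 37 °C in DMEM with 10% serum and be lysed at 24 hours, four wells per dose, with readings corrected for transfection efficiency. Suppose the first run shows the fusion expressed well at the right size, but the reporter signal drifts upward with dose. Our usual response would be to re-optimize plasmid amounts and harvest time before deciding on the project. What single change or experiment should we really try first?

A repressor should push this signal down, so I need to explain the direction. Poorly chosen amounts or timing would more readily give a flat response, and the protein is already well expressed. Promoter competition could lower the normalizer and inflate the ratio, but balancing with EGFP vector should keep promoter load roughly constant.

Good expression doesn't tell me where the protein ends up, though. HSF1 drives transcription in the nucleus, and these cells lack Hikeshi, the carrier that takes Hsc70 there. At roughly 100 kDa, the fusion is too large to diffuse efficiently through nuclear pores. I may therefore be loading the cytoplasm while barely changing the pool that matters, and neither a new dose nor a new harvest time would restore the import route.

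Poor entry would explain a lack of repression, but a rise needs something more. Firefly luciferase is an unstable Hsp70 client made in the cytoplasm, so extra chaperone there could keep more of it active without changing transcription. That is only a suspicion, and these readings cannot distinguish it from real HSF1 activation. Either way, I can't reject nuclear repression until I have delivered Hsc70 to the nucleus.

I would first add an SV40 nuclear localization signal to EGFP-Hsc70, so that importins carry it in independently of Hikeshi. I would run it beside the present fusion at 0, 50, 150 and 300 ng, still harvesting at 24 hours. I would confirm nuclear accumulation by EGFP imaging and include parallel wells with a constitutive firefly reporter. Repression isn't assured, but a dose-dependent fall specific to the nuclear construct and the heat-shock reporter would support funding the RNA-seq.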